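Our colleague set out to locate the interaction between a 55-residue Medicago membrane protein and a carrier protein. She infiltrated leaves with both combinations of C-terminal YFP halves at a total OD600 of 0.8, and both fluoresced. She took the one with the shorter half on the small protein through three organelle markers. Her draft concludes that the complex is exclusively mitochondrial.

The images do not establish exclusivity. Even the shorter fragment can mask targeting information, so the combination she set aside may label other organelles. She should compare both combinations with the entire marker panel. She should also retag the small protein at its N terminus, reduce the total OD600 to about 0.3, and titrate from there, because terminus and expression can each change the destination. The revised draft should describe each configuration's result, with any claim of absence checked against untagged protein.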